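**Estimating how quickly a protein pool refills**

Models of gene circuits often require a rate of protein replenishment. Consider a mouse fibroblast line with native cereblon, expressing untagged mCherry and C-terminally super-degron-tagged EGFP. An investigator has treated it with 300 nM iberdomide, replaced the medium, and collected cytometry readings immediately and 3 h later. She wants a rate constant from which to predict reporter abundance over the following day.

The prediction depends chiefly on the dose given before washout. Following 0.1–1 μM iberdomide, the reporter increases at 3 h and then decreases by 6 h, and repeating the wash does not appear to prevent this. A steadily rising curve through her two points would therefore predict protein that will not be there.

She should repeat the experiment with 10 nM for 6 h. Native mouse cereblon supports almost equally rapid depletion at this concentration, and the signal returns to about 70% within 3 h, remaining near that level at 24 h.

Samples are needed before treatment, at washout, several times during the first two hours, and at 3, 6 and 24 h. For each, she calculates (EGFP − background)/mCherry from geometric means in mCherry-positive cells and divides by identically washed vehicle. Continuously treated wells mark the depleted level.

Only if the late values hold should she fit a rate, leaving the plateau free because restoration is incomplete. Otherwise she should reduce the dose again. Borrowing untagged EGFP's day-long half-life is no shortcut, as it underestimates early recovery severalfold.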